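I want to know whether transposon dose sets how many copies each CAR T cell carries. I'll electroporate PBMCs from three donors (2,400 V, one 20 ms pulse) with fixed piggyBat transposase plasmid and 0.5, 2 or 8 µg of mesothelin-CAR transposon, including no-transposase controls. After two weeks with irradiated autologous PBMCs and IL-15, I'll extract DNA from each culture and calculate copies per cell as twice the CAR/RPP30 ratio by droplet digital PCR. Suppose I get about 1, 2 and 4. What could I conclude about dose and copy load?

Let's follow what each step puts into our ratio. Electroporation delivers plasmid that amplifies whether or not it integrates. Two weeks of growth should remove much of it, and dose-matched no-transposase controls estimate what remains. The feeders contribute RPP30 without CAR, but after irradiation they should be largely gone unless recently replenished.

Then we extract the whole culture, which pools CAR T cells with every cell that survived the pulse without integrating anything. IL-15 supports those cells too, and nothing here specifically selects for the mesothelin CAR. Our number is therefore the fraction of cells carrying the transposon multiplied by the copies per carrier.

Could that fraction explain a fourfold rise? If 10%, 20% and 40% of cells are carriers, each with ten copies, we get exactly 1, 2 and 4. If 40% are carriers throughout, the same readings mean 2.5, 5 and 10 copies each. More plasmid commonly raises the modified fraction, so probably both contribute.

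With clean controls, we can conclude that dose raises average copies across the culture, but not yet that it raises the load per CAR T cell. For that, we should run droplet PCR on sorted CAR-positive cells, or divide each background-corrected value by its measured CAR-positive fraction, recognising that silent carriers would inflate that estimate.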